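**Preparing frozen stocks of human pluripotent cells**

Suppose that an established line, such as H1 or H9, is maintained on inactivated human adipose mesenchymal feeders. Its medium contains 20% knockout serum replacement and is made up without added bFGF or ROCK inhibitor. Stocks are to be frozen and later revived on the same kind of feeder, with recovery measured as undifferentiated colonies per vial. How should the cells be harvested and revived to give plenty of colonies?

Freeze these cultures as Accutase single cells and revive them without added bFGF. Convention favours clumps because isolated pluripotent cells often survive poorly, but in this system collagenase treatment and scraping give fewer colonies after thawing. Supplementing the recovery medium is also counterproductive, since thawed single cells form fewer colonies as bFGF rises to the customary 4 ng/ml.

1. Begin with cultures that are already growing without added bFGF.
2. Confirm their pluripotency markers and karyotype.
3. Dissociate them to single cells with Accutase, according to the manufacturer's instructions.
4. Freeze the contents of one well in each vial, using your standard cryoprotectant and cooling procedure.
5. Thaw onto inactivated mesenchymal feeders, and withhold bFGF for the full 12 days of recovery.
6. Count undifferentiated, alkaline phosphatase-positive colonies in a sample of wells by day 12, before they merge.
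7. Repeat the marker and karyotype tests on the recovered culture, because abundant colonies can still be abnormal.

The reason for the advantage has not been determined. A well may supply more single cells than clumps, with more even uptake of cryoprotectant, or scraping may damage and lose cells. Replacing the scraped harvest improves the yield in either case.

The result holds for H1, H9 and the induced line DF19 under the conditions described. DF19 recovers less well overall, and can gain an extra chromosome 12 during long culture on these feeders whether or not bFGF is supplied.

For other lines, other feeders or gently lifted clumps, first freeze matched wells by both methods. Thaw equal fractions into triplicate wells with and without bFGF. Adopt single cells if they produce more colonies and at least equal total area, and drop bFGF only if yield rises without extra differentiation. For H1 or H9 in the system above, proceed directly with the seven steps.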